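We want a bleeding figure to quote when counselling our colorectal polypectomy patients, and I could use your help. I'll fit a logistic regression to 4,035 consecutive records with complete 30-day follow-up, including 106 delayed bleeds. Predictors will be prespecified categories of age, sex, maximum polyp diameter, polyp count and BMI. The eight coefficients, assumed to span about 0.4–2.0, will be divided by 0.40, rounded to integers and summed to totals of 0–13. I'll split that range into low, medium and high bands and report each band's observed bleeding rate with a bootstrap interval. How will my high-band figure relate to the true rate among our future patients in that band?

The natural expectation is that your high-band rate will be a fair estimate for future patients in that band. The records are consecutive, follow-up is complete, and you will use the figure in the population that supplied it.

Rounding could undermine the score if it distorted the weights enough to mix high-risk and low-risk patients. With one point per 0.40 log-odds, however, each coefficient moves by at most 0.20, a factor of about 1.2 in odds. Each patient has at most five such errors, which tend partly to cancel, leaving a typical total of roughly half a point. Your bands are four or five points wide, so this mainly exchanges patients of similar risk near a boundary.

More importantly, you will quote the observed rate among patients assigned by the rounded score, and future patients will be assigned by the same rule. Rounding slightly changes who belongs to the band, but it does not bias the rate measured for those who do.

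Fitting and counting in the same records tends to raise the top rate slightly. With prespecified categories, about 13 bleeds per coefficient and bands made by dividing the score range, that effect should be smaller than the sampling uncertainty. Precision will depend mainly on how many bleeds fall in the band. Purely as an illustration, 25 among 200 patients would give 12.5%, with a 95% interval of roughly 8% to 17%. You could explain that as “about one in eight patients like you.”

The straightforward reading holds. Your high-band figure should be reasonably close to the true rate in your future patients, and you can quote it with its interval.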